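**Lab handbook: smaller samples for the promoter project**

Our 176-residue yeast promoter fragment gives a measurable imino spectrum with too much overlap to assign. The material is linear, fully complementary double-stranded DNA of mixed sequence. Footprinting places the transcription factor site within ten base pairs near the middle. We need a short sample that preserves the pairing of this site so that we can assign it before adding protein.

1. **Order both strands of the footprint, with about four flanking pairs per side.** Direct cutting works because every retained base keeps its partner.
2. **Skip the length screen.** Multidomain RNAs can need 10-nt ladders, continued past failures and refined by single nucleotides, because cuts release strands or break hidden long-range contacts. An ordinary DNA duplex has neither problem.
3. **Anneal equimolar strands.** This avoids leftover single strands.
4. **Check the imino spectrum and begin assignment.** Weak terminal signals are expected because duplex ends fray.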